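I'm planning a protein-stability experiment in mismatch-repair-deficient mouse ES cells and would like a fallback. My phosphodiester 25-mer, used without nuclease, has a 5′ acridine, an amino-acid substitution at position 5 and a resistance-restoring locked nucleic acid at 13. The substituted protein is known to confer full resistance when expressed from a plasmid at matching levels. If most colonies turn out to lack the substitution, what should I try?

One would naturally suspect that the substitution kills the cells under selection, but the variant's full resistance argues against that.

Look instead at the unguarded stretch joining what you want to what you select. Capping a chain may help more chains do their job, yet it cannot hold two sites together if the chain is snipped between them.

Your acridine is such a cap. It raises colony numbers while hardly affecting the share with both changes, probably because an endonuclease removes the 5′ arm after annealing. Expect the substitution in only about a tenth of colonies. Swapping in a terminal locked base would cost another round for much the same fraction, and you might abandon a perfectly usable variant.

Put the protection inside, right against the substitution on its 3′ side. Ask for phosphorothioate at linkages 5–6, 6–7 and 7–8, with normal DNA at position 5 and phosphodiesters elsewhere. Leave no gap, as shifting the block three bases inward drops retention from roughly nine in ten to under half. Your locus may differ, so test it alongside the present oligo, plate generously, and compare colony yield multiplied by the fraction with both changes.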